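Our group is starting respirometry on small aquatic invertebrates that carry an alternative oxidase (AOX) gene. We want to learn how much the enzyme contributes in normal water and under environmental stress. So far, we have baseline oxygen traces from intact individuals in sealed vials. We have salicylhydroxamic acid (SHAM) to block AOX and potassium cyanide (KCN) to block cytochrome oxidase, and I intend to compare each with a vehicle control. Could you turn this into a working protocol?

The essential addition is a group that receives both drugs. Comparing one inhibitor with vehicle assumes that all other oxygen use holds steady. In unstressed whole animals, however, a high dose of either can raise consumption, by roughly two- to threefold. Stress can erase or reverse that rise, so vehicle minus SHAM cannot be trusted as AOX's contribution.

1. Try a range of doses, including SHAM with and without KCN. Choose the lowest that gives maximal suppression of cyanide-resistant respiration. Evidence for stimulation is limited and labs disagree, so look for it here. You may find no effective dose that avoids it.
2. In every environment, assign about ten animals each to vehicle, SHAM, KCN and the combination. Keep solvent, pH and exposure time identical, since unequal durations can masquerade as a stress effect.
3. Correct each treatment with animal-free vials, remembering that these miss side reactions requiring tissue.
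4. Fit a model with drug, environment, their interaction, body mass and run date. Express each single-drug effect as a signed change from that environment's vehicle.
5. Make rate(KCN) − rate(KCN + SHAM) your main result, called apparent AOX capacity. It can exceed the whole vehicle rate. Report the combination rate as residual consumption.
6. Withhold pathway percentages if either drug stimulates or if their separate reductions total well over 100%. Even a flat SHAM response may hide inhibition offset by stimulation.
7. If SHAM raises the rate, add catalase. A smaller rise would implicate peroxide. Also score responsiveness and assay oxidative damage, which can occur without a change in respiration.

This tells you what AOX can apparently support when the cytochrome pathway is blocked. Its everyday contribution requires oxygen isotope discrimination, and firmly attributing SHAM's effects to AOX requires a second inhibitor or a knockout.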